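Pull a tagged protein out of a membrane extract, and its partner comes along. Pull on the partner, and you may not recover the first protein, possibly because a tag is buried or the complex comes apart. If you insist on success in both directions, you strike real subunits off your list.

Now take metabolite mass spectrometry. Software infers a molecule's mass from several related ions, but on some instruments a default intensity filter deletes the faint ones. The main peak survives and detection looks healthy, yet the mass assignment fails. In both fields, a test that strong examples pass easily removes real evidence, and later analysis inherits the gap.

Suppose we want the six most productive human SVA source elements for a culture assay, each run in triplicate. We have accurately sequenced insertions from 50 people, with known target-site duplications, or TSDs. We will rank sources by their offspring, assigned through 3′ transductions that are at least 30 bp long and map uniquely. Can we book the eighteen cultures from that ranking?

Look at how offspring qualify. Whenever admission depends on a property that only some true cases have, the ranking partly measures that property. Our short segments are the faint ions, and our uniqueness test is the demand for recovery in both directions. Worse, a productive source may have left several copies of its flank in the reference, so its success counts against it. We could carefully replicate the wrong six.

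SVA transductions can be just 9 bp, often only the parent's TSD, so recount before booking. Compare short segments with the sequence immediately beyond each candidate parent's tail, using shared variants to narrow the field. For longer segments with multiple hits, exclude hits that are themselves transduced copies, marked by a trailing poly(A) or a TSD pair shared with an SVA. Group the siblings, check that their origins agree, and then choose your six.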